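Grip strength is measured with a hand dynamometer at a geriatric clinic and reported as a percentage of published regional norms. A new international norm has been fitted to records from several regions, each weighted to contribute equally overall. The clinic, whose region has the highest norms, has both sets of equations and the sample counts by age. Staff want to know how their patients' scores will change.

Groups balanced overall need not be balanced at each age. With constant weight w and count n(a) at age a, a group's share is s(a) = w × n(a) / Σ[w × n(a)].

The fit therefore follows roughly Σ[s(a) × m(a)], where m is each group's sample mean. If stronger groups gain share with age, decline looks slower. A newly fitted smooth curve can then exceed even the highest earlier norm, so gains are not assured.

Plot the shares against age, evaluate both norms, and locate any crossings. Since score = 100 × strength / prediction, new score = old score × old prediction / new prediction. Scores fall wherever the new curve is higher.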